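In fly pupae carrying repo-GAL4, nerve-muscle junctions can linger when they should be dismantled. This stock is supposed merely to switch on transgenes in glia, yet it can stall the process alone, for unknown reasons. Without a driver-only cross, the transgene takes the blame.

Similarly, a viral mutant and its repaired control can be correct at the target gene while differing at many other sites picked up during handling. In both cases, an unexamined background travels with the intended change and is scored as its effect.

Exercise

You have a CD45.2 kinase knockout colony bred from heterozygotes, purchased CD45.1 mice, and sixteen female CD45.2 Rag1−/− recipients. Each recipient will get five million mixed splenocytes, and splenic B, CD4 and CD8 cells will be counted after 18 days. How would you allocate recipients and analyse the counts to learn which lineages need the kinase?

Solution

Genotype here changes together with stock of origin, so inherited peculiarities can masquerade as gene function. The purchased mice, like the driver or repaired virus, are neutral only by assumption. Analogy cannot give the direction, but it is known: wild-type CD45.1 CD8 cells can outnumber wild-type CD45.2 cells two- to tenfold in these hosts while CD4 and B cells remain even. This unexplained skew would suggest a CD8 requirement for an irrelevant kinase.

Balanced lineages therefore cannot serve as the CD8 control. Give eight recipients knockout plus CD45.1 cells, and eight wild-type littermate plus the same CD45.1 cells, all from females and on one schedule. For each lineage calculate L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)]. Report mean knockout L minus mean littermate L, with its confidence interval.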